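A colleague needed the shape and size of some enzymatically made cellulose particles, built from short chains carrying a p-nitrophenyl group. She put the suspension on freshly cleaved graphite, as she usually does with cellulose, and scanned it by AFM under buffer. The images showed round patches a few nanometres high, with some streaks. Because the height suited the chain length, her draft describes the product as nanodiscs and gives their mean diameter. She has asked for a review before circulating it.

The round patches were recorded on graphite, where these labelled oligomers look soft and circular and the tip tracks poorly. On mica they appear as rigid sheets. Both supports give heights of roughly 4 nm, so her thickness check cannot validate the diameter or justify changing the synthesis.

She should repeat the measurement on about 1 cm² of freshly cleaved, untreated mica. The procedure is to spread 60 µL of a roughly 4 mg/mL aqueous suspension, air-dry it for 16 hours at room temperature, rinse with deionised water and gently blow off droplets with carbon dioxide. Once a hydrophobic border has set, she can add about 220 µL of 50 mM sodium acetate, pH 5.0, and tap lightly with a soft, sharp probe. Only isolated sheets whose outlines agree in both scan directions and survive rescanning should be measured.

The revised draft should specify mica-bound, dried and rehydrated particles. Evidence on the supports is mainly qualitative, and either might reorganise or select assemblies, so keeping her graphite images for comparison is worthwhile.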